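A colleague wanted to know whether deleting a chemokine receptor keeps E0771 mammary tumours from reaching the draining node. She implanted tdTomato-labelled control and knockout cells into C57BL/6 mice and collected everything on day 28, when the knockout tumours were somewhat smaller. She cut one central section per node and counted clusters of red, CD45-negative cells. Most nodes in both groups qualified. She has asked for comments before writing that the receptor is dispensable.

Restain with CD21/35 and IgD, exclude the signal on follicular dendritic cell (FDC) networks, and compare only mice with similarly sized primaries.

In immunocompetent hosts, FDCs accumulate tdTomato from the tumour even when no cells have spread. They are CD45-negative, have large nuclei and adjoin one another, so they satisfy her rule. They can supply much of the fluorescence in both groups and conceal a real difference.

The revised procedure should run as follows.

1. Harvest at a common tumour size, noting weight and days since implantation. On a fixed day, slower growth can pass for reduced spread. If the existing sizes barely overlap, she needs another cohort.
2. Fix and cryosection the nodes at three or more separated levels, or throughout if small deposits matter.
3. Image native tdTomato with DAPI, CD21/35 for FDCs and IgD for follicles. Stain adjacent sections for CD169 and LYVE-1 to show sinus macrophages and lymphatics.
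4. Reject lacy signal that tracks CD21/35-bright networks, as well as dots inside macrophages.
5. Blinded to genotype, accept only intact, nucleated cells with reporter-filled cytoplasm and none of these markers. Look particularly in the subcapsular sinus, and settle cases near follicles with confocal z-stacks. Avoid podoplanin as an exclusion marker, because metastatic cells can switch it on.
6. Call each mouse positive or negative by a cutoff fixed in advance. Percentage burden is 100 × summed confirmed tumour area / summed node area.
7. Measure the FDC-associated red area separately to see how far it inflated the scores, and revisit positives with exclusively follicular signal. Enlargement and germinal centres do not establish spread.

A useful control is a poorly metastatic labelled tumour, since tumour-free mice have no reporter to transfer. The supporting evidence is limited to one mammary model, with no established error rate or ideal section spacing, so step 7 is her own check. Her conclusion should wait for the rescoring.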